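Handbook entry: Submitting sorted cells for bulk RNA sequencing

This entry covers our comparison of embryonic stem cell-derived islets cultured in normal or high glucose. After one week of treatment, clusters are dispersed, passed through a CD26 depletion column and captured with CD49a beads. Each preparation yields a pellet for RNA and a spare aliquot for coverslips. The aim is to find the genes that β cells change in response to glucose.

1. Stain sparsely plated cells for insulin and somatostatin, with DAPI. δ cells can accompany β cells onto the beads, and an insulin/SLC18A1 panel leaves them unidentified.
2. Count several hundred cells from every preparation. Carryover can approach a fifth, but findings vary between laboratories, so check yours.
3. Record insulin-only and somatostatin-only cells as percentages of all nuclei, keeping double-positives separate. These estimate β purity and δ content.
4. Compare δ content between glucose conditions before submitting, because a shift can masquerade as gene regulation, particularly for SST and HHEX.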